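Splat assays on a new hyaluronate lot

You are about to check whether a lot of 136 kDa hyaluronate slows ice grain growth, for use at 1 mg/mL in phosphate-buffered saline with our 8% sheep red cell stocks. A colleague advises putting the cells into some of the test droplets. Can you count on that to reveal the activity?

Yes, for this formulation under standard splat conditions. Without cells, hyaluronate looks inactive; with them, expect grains roughly two fifths smaller.

1. Prepare buffer and hyaluronate, each with and without 8% cells, in independent triplicate, so each background has its own blank.
2. Include a known inhibitor in both backgrounds, because cells could conceal differences.
3. Splat at −78 °C and hold for 20 minutes at −8 °C to let grains grow.
4. Compare hyaluronate plus cells with cells alone, to isolate the polymer's contribution. If grains are smaller, record inhibition and keep using cells.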